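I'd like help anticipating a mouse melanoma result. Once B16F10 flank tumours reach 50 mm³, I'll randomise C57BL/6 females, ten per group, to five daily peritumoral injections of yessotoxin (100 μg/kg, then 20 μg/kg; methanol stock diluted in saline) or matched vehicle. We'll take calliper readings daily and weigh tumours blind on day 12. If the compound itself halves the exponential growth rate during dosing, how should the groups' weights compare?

Halving an exponential growth rate for five days costs the tumour two and a half days of growth. The treated-to-control ratio at the end of dosing is therefore exp(−2.5k), where k is the control rate per day. If both groups then grow at the same rate, that ratio persists.

Methanol is the first ingredient that might do more than its intended job, since at high local concentrations it damages tissue. Its final percentage is not given and is worth calculating for the first injection. At a few percent it should disperse with little effect, and the matched vehicle reproduces it along with the saline and needle trauma. It would have to be concentrated enough to cause necrosis or appreciably slow the controls to change the prediction.

Repeated injections, or irritation from the compound, could also cause local swelling. An extra millimetre on each dimension of a 5 mm tumour inflates its calculated volume by about 70%, so early calliper readings could understate the benefit. Transient swelling around the tumour should contribute little to a cleanly dissected mass days after dosing.

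The remaining issue is whether growth stays exponential. If day 12 is counted from implantation, weighing probably follows dosing closely. If it is counted from the first injection, controls could reach roughly 1,000–3,000 mm³. Their growth may then slow, narrowing the gap somewhat, and humane limits may require both groups to be collected earlier on the same day.

Treated tumours should be clearly lighter, at roughly 40–55% of control weight for a rough doubling time of two to three days. A two-day doubling time gives about 0.42 g for every 1 g of control tumour. They should keep growing during treatment and afterwards trail the controls by about two and a half days.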